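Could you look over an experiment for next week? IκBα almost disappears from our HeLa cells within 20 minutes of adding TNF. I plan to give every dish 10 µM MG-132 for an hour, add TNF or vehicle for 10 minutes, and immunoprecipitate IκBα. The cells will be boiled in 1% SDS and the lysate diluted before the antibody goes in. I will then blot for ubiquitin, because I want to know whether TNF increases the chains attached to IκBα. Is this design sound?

Yes, keep MG-132 in both arms. Proteasome inhibition is a concern when you are looking for noncovalent partners of a protein being degraded, because it can weaken a real interaction while improving bait recovery. You are boiling in SDS and measuring ubiquitin covalently attached to the bait, so your result does not depend on recovering a partner. The inhibitor preserves exactly the molecules you want to see.

1. Pretreat and stimulate as you proposed.
2. Lyse in hot 1% SDS with fresh N-ethylmaleimide to limit deubiquitination.
3. Shear the DNA, dilute tenfold into buffer containing Triton X-100, and clear the lysate.
4. Immunoprecipitate from equal amounts of protein, including a control IgG with TNF-treated lysate.
5. Blot the eluates for ubiquitin and IκBα, and the inputs for IκBα and a loading control.

Look for a ladder or smear above IκBα that strengthens with TNF and is absent from the IgG lane. If it appears in independent repeats, you can conclude that TNF increases ubiquitinated IκBα under these conditions.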